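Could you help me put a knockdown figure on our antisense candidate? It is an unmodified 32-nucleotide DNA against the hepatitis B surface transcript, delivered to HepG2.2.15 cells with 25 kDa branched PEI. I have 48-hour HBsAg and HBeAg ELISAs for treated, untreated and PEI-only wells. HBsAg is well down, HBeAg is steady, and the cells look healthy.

You need another control first. Short DNA complexed with branched PEI can roughly halve secreted HBsAg without targeting anything, while viability and HBeAg stay normal. PEI alone, naked oligo and PEI with plasmid all miss this effect. The evidence comes mainly from one cell line, so measure its size yourself.

1. Rerun with a non-targeting, unmodified, single-stranded 32-mer at the same dose and PEI-to-DNA mass ratio.
2. Titrate both oligos together, since the background may persist at lower doses.
3. Calculate specific knockdown as 1 − T/C, where T is HBsAg with your candidate and C is HBsAg with the control complex. If they were 35% and 50% of untreated, an apparent 65% knockdown would become 30%. This assumes the effects multiply, so report both values too.
4. Repeat with another carrier, confirming uptake with a fluorescent oligo.
5. Measure the target RNA against the matched control.

True antisense degradation should lower the transcript and survive the change of carrier. A fall confined to HBsAg, seen only with PEI, points to the complex.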